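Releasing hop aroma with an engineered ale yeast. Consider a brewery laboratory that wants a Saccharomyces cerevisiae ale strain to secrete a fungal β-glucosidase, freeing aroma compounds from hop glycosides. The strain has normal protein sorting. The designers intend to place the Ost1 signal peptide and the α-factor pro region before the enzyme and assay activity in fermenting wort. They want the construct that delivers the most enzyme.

Two useful leader parts do not necessarily make a better leader. With superfolder GFP in wild-type S. cerevisiae, Ost1 alone is sufficient for entry into the endoplasmic reticulum, and appending the pro region decreases secretion. A glucosidase may behave otherwise, and outcomes vary with the laboratory as well as the protein. Building only the intended construct would leave any such loss undetected.

Prepare three versions, carrying Ost1 alone, Ost1 with the pro region, and the entire α-factor leader. Select several clones of each with the same copy number, and grow them in wort under brewing conditions, where the order could differ from that in laboratory medium. Alongside the activity assay, immunoblot the liquid and the yeast to establish the amount and size of the enzyme. When processing is incomplete, turn first to the direct fusion, which dispenses with Kex2 and Ste13. When yield remains poor and imaging places the enzyme in the vacuole, removing domain 1 of the receptor Vps10 is worth trying.

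Take the version that secretes the most correctly processed glucosidase into the pilot brew.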